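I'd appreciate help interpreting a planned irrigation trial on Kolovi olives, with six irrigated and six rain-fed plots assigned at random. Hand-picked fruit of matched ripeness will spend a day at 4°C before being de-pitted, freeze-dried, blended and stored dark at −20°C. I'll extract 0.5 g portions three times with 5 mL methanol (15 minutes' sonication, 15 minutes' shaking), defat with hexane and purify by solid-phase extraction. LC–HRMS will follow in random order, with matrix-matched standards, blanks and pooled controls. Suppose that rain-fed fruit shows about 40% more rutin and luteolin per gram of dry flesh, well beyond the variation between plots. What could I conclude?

Methanol extraction with dry-weight reporting is most at home with leaves and other lean plant tissues. It assumes that solvent reaches the analytes, that dry mass is comparable between samples, and that enzymes do little during handling. Olive flesh is roughly half oil by dry weight and enzymatically active, so those assumptions deserve a look.

Repeated extraction, defatting and matrix-matched standards deal reasonably with the oil, and neither flavonoid partitions appreciably into hexane. Oil still contributes to your denominator, but to create a 40% increase by itself, it would have to fall from roughly 50% to 30% of dry flesh. Irrigation differences at matched ripeness are more likely to be a few percentage points.

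De-pitting can let glucosidases release luteolin from its glucosides, and oxidases consume phenolics. However, the fruit is chilled intact, then dried and stored identically. An artefact would need to differ substantially between treatments, and extra hydrolysis would not readily explain rutin, itself a glycoside, rising alongside luteolin. Freezing promptly after de-pitting keeps this concern small.

With randomised plots, you could conclude that rain-fed cultivation raised extractable rutin and luteolin per gram of dry Kolovi flesh by about 40% relative to irrigation, at this site and in this season. Simple water loss cannot explain it, because you dried the samples. It would not establish greater biosynthesis or more per olive, since rain-fed fruit may be smaller, with proportionally more flavonoid-rich skin. Recording dry flesh mass per fruit would let you report content per olive too.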